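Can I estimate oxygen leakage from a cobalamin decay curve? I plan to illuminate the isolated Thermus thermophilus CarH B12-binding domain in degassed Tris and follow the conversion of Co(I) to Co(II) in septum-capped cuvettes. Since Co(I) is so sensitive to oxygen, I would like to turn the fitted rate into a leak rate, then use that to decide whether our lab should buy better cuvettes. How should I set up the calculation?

Best answer: That calculation would blame your seals for decay that depends on the buffer. Under anaerobic conditions, this domain loses Co(I) faster in Tris than in phosphate, with the wild type fully converted in roughly an hour in Tris at room temperature. Exchange half your batch thoroughly into phosphate before illumination, match pH, ionic strength, temperature, degassing and light, and compare replicate decays at 388 nm. Co(I) still decays in phosphate, so that rate is not a leak rate either. Use phosphate to preserve Co(I), and measure oxygen directly before buying cuvettes.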